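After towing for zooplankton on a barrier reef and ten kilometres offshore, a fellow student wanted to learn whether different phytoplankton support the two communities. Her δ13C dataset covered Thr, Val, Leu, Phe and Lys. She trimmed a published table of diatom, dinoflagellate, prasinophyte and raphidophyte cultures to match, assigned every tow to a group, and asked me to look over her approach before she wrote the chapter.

Trimming removed isoleucine, so expect diatoms and prasinophytes to overlap, potentially erasing the very difference between reef and offshore feeding. Omitting lysine instead would normally preserve all four groups.

That expectation rests on one library, so she should verify it. She should fit discriminant models to the cultures with and without isoleucine, subtracting each sample's panel mean afresh, and compare cross-validated errors for that pair. If they merge, she should obtain isoleucine. Failing that, she should set the assignments aside and compare individual centred amino acids between reef and offshore tows.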